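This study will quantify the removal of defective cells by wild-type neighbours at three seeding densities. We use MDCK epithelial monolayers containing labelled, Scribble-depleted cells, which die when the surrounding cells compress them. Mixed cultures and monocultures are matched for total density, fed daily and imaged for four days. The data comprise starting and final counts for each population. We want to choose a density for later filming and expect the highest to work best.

These counts arise as wild-type cells fill the available surface and squeeze their more sensitive neighbours until they die. Greater crowding should therefore increase elimination.

Dense seeding can have the opposite effect in differentiating mouse embryonic stem cells with mitochondrial defects. There, death requires L-proline to suppress a protective stress response, and crowded cultures probably use it up. That trend has mixed support across laboratories and needs checking by anyone using those cells. Our losers die from compression, so it gives us no reason to favour sparse cultures or add proline controls.

The conventional analysis will apply. For every well, we will calculate expansion as the final labelled count divided by the starting labelled count. At each density, elimination will be 1 − (expansion in mixed culture / expansion in monoculture). We will report means and confidence intervals, treating independent platings as replicates, and plot elimination against density to verify the expected rise. Filming will use the density with the greatest elimination and healthy monocultures, even if it is the most crowded.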